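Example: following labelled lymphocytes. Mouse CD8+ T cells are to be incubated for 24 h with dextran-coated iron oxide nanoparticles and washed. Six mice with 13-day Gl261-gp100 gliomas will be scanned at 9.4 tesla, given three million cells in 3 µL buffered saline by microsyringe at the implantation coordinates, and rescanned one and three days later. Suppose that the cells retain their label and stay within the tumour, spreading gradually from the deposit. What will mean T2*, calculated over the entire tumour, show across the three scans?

I'll start by following the iron. Washing removes most free particles, leaving perhaps 1–2 pg per cell, or roughly 3–6 µg in the dose. Some could reflux up the needle track, but I am told that the cells stay in the tumour and keep their label. Division merely shares it among daughters, so total tumour iron stays about constant.

Could the injection itself produce the darkening? Blood contains about 0.5 µg of iron per microlitre, so a 0.2 µL bleed supplies roughly 0.1 µg, in a less strongly magnetic form. Rivalling the label would take many microlitres, amounting to a gross haemorrhage. The saline should be absorbed quickly and would, if anything, lengthen T2*. I expect only a small contribution along the track.

Next, the iron becomes a voxel value. Spread through a tumour of roughly 20 µL, it would reach about 3–5 mM, adding hundreds per second to a baseline relaxation rate of perhaps 50 per second. The initial deposit therefore holds far more than is needed to drive local T2* almost to zero. As cells move outward, the core stays dark while new voxels lose much of their T2*. The average can thus keep falling without any additional iron. Tumour growth adds unlabelled tissue and opposes this, but would reverse it only by outpacing the spread.

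Finally, some voxels may decay too quickly to fit. Discarding them would leave the most heavily labelled tissue out of the mean, so I would assign them a floor value.

I expect mean T2* to be highest before injection, clearly lower on day one, and still low on day three, most likely somewhat lower again as the dark region widens. The reduction reflects the labelled cells, with any further fall indicating wider coverage and not necessarily more cells.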